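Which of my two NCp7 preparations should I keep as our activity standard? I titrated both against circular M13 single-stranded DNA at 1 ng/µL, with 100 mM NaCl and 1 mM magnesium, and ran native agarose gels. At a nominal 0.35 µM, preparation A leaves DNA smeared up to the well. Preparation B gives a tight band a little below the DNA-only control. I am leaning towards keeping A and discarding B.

**Best answer:** Keep B. You have about one protein per nine nucleotides, where functional NCp7 compacts dilute circles so that they outrun free DNA. Ranking by well signal rewards aggregation, a separate step in which particles fuse.

A might contain more protein than you think, so remeasure both stocks and match the final salt and magnesium. Then titrate each through 0.30–0.38 µM and compare how much is needed to reach the fastest band. Repeat with DNA and protein diluted together. Accept A only if it also produces that fast band.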